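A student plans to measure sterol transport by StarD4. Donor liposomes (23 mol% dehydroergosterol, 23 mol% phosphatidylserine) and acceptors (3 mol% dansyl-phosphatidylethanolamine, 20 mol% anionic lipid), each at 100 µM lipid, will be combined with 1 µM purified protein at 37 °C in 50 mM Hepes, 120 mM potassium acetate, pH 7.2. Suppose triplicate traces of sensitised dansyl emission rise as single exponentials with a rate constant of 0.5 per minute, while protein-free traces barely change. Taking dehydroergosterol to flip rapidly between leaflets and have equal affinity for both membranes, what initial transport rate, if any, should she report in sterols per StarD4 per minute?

StarD4 carries dehydroergosterol between membranes, and sterol reaching the acceptors excites dansyl by energy transfer, so the trace follows equilibration. Fusion could also raise the signal, but these anionic liposomes repel each other, there are no divalent cations to bridge them, and protein-free traces are nearly flat. StarD4 itself is a soluble carrier that binds membranes transiently, making appreciable fusion unlikely.

With rapid flipping, all 23 µM donor sterol is available. Equal lipid amounts and affinities mean that 11.5 µM transfers at equilibrium. The initial rate is therefore 0.5 per minute × 11.5 µM = 5.75 µM per minute. Dividing by 1 µM protein, she should report **about 5.8 sterols per StarD4 per minute**.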